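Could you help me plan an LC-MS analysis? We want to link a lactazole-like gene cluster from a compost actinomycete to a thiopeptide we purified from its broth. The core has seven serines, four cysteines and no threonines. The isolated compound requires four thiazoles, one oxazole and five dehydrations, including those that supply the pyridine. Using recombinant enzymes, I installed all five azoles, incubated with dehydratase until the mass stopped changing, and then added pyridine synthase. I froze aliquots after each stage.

Be prepared for a product one water lighter than your isolate, even if you have the right cluster. Searching only for the isolate's mass could make you reject it wrongly.

1. Predict from your order of addition. Dehydration finished before any macrocyclase was available, so count every free serine. Seven minus the one used for the oxazole leaves six, one more than your compound needs. Do not assume that the azoles shield the sixth. In lactazole, the normally spared serine reacts under this schedule.

2. Run the linear aliquots first. Five azoles at 20.026 Da each remove 100.130 Da. Six dehydrations remove another 108.066 Da, compared with 90.055 Da for five. This measurement tests the prediction directly.

3. Calculate the neutral macrocycle by subtracting the leader amide and a further 18.011 Da from the modified precursor mass.

4. Extract the native ion and at least one water on each side, using windows of about 0.1 m/z. At 2+, the spacing is 9.005. Add a leader amide trace and a window of ±100 m/z around the 4+ precursor to catch uncyclized intermediates.

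5. Map any extra or missing dehydration by MS/MS. Use your isolate as the standard for retention time and fragmentation.

6. Set up a reaction containing everything from the beginning. Try 1–2 µM of each enzyme, 10 µM compatible glutamyl tRNA with its synthetase, glutamate and Mg-ATP, overnight at 25 °C. This is your best first attempt at the natural compound.

7. Alongside it, install the azoles and then add dehydratase and pyridine synthase together. With lactazole, that order leaves the product 18 Da heavy, probably because the ring closes before a slow serine reacts.

The evidence comes from endpoints in one pathway, and some other thiopeptides do mature azoles first. Compare all three schedules before judging your cluster.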